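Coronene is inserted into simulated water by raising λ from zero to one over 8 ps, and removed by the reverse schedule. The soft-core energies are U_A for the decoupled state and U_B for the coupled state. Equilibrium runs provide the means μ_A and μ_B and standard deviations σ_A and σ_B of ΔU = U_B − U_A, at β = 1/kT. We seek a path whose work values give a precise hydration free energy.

Dissipation arises because lingering water keeps ΔU high, while linear coupling weights B's forces by λ regardless. Take instead the enveloping distribution sampling potential, retaining soft cores:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Differentiating gives B's force weight:

λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))].

Expelling water earlier requires λ_eff > λ whenever ΔU > E, so s must be negative. ΔU is then pulled toward E, which should therefore travel between the equilibrium means: E = (1−λ)μ_A + λμ_B. Scaling to the range covered gives s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), with α = −10 an empirical starting point. Include E's motion in the work, and add E(1) to the insertion free energy.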